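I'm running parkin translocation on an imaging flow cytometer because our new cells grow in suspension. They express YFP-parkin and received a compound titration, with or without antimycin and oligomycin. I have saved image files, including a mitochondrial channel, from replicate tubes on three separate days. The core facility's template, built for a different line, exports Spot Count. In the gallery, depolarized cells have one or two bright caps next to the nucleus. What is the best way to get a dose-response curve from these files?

A spot count arises when the software draws a mask over bright pixels and tallies the disconnected pieces. When parkin-coated mitochondria crowd into a cap, they make one piece whether the coating is heavy or light. Depolarization moves the tally up from zero, but partial inhibition may barely move it back. Acquiring more events cannot restore the size and brightness information that the tally discards.

Build your curves from mask area and relative brightness instead.

1. Gate on focused, single, YFP-positive cells and browse both control galleries. Confirm that caps are typical and that the spot mask covers them fully.
2. Make a second mask for the cytoplasm, excluding the caps and nucleus.
3. Export each cell's total spot-mask area, and its mean YFP inside spots divided by mean YFP in the second mask. The division helps offset differences in expression.
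4. Record the share of cells with empty spot masks. Their area is zero, and their ratio is missing.
5. Designate area and ratio as primary on the basis of the control images, before viewing the titration.
6. Treat each tube as you would a well. For every feature, compare depolarized and resting controls using (median₁ − median₂)/√(MAD₁² + MAD₂²), with MAD equal to 1.4826 times the median absolute deviation across tubes.
7. On your next run, sample several times, as recruitment may be slow in this line or delayed by the compound. Include a milder depolarization too. This advice rests on limited microscopy evidence, and an intermediate reading will help confirm it on your instrument.
8. Plot all features against dose for each day, with and without depolarization. Check cell recovery for toxicity, and see whether the mitochondria themselves have bunched or spread, which also changes area.

If the caps shrink and fade while Spot Count stays level, that supports less recruitment at the time sampled.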